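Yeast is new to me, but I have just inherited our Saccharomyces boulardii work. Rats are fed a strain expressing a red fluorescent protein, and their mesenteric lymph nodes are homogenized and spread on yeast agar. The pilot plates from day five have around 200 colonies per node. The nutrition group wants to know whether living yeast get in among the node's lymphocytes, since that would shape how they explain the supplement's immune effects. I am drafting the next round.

Grinding erases the information they want. Yeast caught in attached lymphatics or at the capsule would grow just as well as yeast deep inside, and washing probably would not remove them all. Evidence on the size of this error is thin and comes from bacteria, so I must measure it here by pairing culture with a map of where the cells lie.

1. I will assign separate rats to plating and imaging on day five, keeping the capsule and nearby tissue on the imaging nodes.

2. Those nodes get 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. I will freeze them in embedding medium and cut 10 µm lengthwise sections at several depths.

3. Expected sightings are about N × f, where N is the yeast count and f is the fraction imaged. At N = 200, imaging 1% gives only two, with an exp(−2), or 14%, chance of none. Clumping worsens those odds. I will image a quarter, for about 50, and save the remaining sections.

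4. I will mark T-cell zones with CD3, B-cell zones with a rat-reactive B220 antibody and nuclei with DAPI, leaving red free.

5. The decisive job is to scan whole sections at about 40×, edges and all, and place every intact yeast in surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Each rat gets four counts and a fraction within lymphoid tissue.

6. Rats fed unlabeled yeast will define background, and colonies grown without selection will show whether the reporter is retained. An anti-yeast antibody could confirm identity, though it would also label fragments.

Growth plus yeast in the lymphocyte zones would support live entry, without proving any one imaged cell alive. Growth with only peripheral yeast would show drainage. Adding CD11c could suggest carriage by dendritic cells but could not establish it. Whatever I find applies to day five alone.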